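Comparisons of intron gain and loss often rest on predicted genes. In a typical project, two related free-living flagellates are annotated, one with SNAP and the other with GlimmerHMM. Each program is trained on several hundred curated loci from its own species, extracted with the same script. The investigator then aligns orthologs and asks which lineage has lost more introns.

Missed exons can masquerade as intron losses, so first tune the flanking DNA included in training. Its length can matter as much as the number of genes, and a shared setting affects programs unequally. Kilobase flanks may cost SNAP up to about ten exon percentage points while barely affecting GlimmerHMM. Because supporting evidence is sparse, test each genome directly. Train on identical genes with flanks of 250, 500 and 1,000 bases, and measure exact exon sensitivity and specificity within withheld genes. Compare introns only after reannotating with each program's best length.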